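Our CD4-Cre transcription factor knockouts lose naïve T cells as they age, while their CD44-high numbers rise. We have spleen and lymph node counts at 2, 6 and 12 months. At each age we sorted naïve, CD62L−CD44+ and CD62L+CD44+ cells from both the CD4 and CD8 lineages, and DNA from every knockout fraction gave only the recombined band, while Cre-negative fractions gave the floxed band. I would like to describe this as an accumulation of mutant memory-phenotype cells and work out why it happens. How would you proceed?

Go ahead with that description. When deletion handicaps T cells, the few that Cre missed can repopulate the CD44-high compartment and be mistaken for differentiated mutants. That would leave a floxed band in the affected fractions. You found only the recombined allele in those very cells, in both lineages and at every age, so you can treat them as mutant.

1. Calculate absolute subset numbers by multiplying each organ's viable cell count by the subset's fraction of live cells. Compare them with littermates at each age. You have no undeleted population to subtract.

2. Characterize the CD44-high cells with CD62L, CD122 and CD49d. Among CD8 cells, high CD122 with low CD49d supports a virtual memory phenotype, although it does not reveal how the cells arose.

3. Examine the naïve loss in young mice. Give BrdU for 14 days and follow with a 60-day chase. Reduced appearance of labeled naïve cells points toward lower production. Faster disappearance points toward poor persistence, bearing in mind that division and movement into the CD44-high gate also remove labeled naïve cells.

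4. Transfer dye-labeled naïve mutant or control cells into Rag-deficient hosts. Check homing on day 2, then division and CD44 expression on days 4 to 7. If the mutants divide and gain CD44, expansion driven by lymphopenia is a credible source of your population. If they arrive but do not divide, that route is unlikely.

5. If you also want to make claims about true memory, use an inducible Cre and delete after the primary response. That separates memory maintenance from the earlier naïve cell defect.

For now, write that mutant naïve cells decline and mutant memory-phenotype cells accumulate. Altered differentiation and homeostatic expansion of the mutants are both still plausible, and the counts alone cannot choose between them.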